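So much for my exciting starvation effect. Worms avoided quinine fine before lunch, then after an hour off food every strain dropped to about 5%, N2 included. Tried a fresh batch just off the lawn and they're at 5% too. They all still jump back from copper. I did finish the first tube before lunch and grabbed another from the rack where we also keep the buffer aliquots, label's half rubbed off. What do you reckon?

I reckon the second tube is plain buffer. The drop followed the tube change, 5% looks like a buffer response, fed worms fail too, and copper shows they can still reverse.

Make fresh quinine at this morning's concentration and test it against the mystery tube and known buffer, with about ten fed N2 each. If only the fresh quinine works, bin the tube. For a quicker hint, acidify a little of it and check under UV, where quinine glows blue. If fresh quinine also fails, check that it dissolved fully and try this morning's batch of plates.

Your starvation idea hasn't really been tested yet, so exclude the afternoon's quinine data and rerun fed and starved worms side by side from one tube. Take some off food now and they'll be ready in an hour.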